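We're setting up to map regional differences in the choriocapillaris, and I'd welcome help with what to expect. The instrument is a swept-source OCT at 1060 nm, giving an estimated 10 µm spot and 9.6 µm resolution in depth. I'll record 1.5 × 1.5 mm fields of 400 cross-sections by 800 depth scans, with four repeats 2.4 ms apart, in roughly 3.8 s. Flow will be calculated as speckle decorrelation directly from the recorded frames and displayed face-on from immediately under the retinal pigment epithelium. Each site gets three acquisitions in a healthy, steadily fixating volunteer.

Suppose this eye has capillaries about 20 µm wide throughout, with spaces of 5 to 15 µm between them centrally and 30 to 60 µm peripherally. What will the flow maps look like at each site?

I'll start with what touches the eye. There is no dye, and 1060 nm light at safe power should leave flow undisturbed. The tear film and pigment epithelium can blur or dim the beam, but a blink before each 3.8 s scan and careful focusing should keep that modest, with somewhat more aberration peripherally.

Next I wonder whether using the frames directly lets eye movement masquerade as flow. To fill in the spaces, static tissue would have to shift by a substantial part of the 10 µm resolution between repeats. Drift and pulsation at roughly 0.1 to 0.5 mm/s move it only about 0.2 to 1.2 µm in 2.4 ms. Blood at roughly 1 mm/s or more moves several micrometres and rearranges as it goes. I therefore expect good contrast, with occasional bright lines from microsaccades that the three acquisitions will identify.

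Then there is what the beam itself does to the pattern. Sampling is 3.75 by about 1.9 µm, so the spot sets the limit. A spot centred in a 5 µm space overlaps flowing blood on both sides, and that space will largely fill in. At 10 to 15 µm I expect a visible dip, while a 30 to 60 µm space keeps a dark centre despite losing a few micrometres at each edge.

So I expect the central maps to show a dense, bright, finely granular mesh, with the wider spaces appearing as small dark dots and the narrowest merging into the vessels. The peripheral maps should show a clearly resolved, more open network of capillaries, slightly wider than 20 µm, around distinct dark spaces. The regional difference should be obvious, and registering and averaging the three maps will reduce speckle, although central gap area will be underestimated.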